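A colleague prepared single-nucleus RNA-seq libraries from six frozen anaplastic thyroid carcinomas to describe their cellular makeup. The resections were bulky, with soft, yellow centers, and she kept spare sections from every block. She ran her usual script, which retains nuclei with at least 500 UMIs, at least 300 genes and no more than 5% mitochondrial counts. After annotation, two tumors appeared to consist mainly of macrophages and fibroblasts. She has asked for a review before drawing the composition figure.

The figure should wait, because the 5% rule may have deleted the cancer cells. Nuclei lack mitochondria, so mitochondrial reads are usually blamed on poor preparation. Those soft centers suggest necrosis, however, and tissue dying inside the patient can yield mitochondria-rich profiles despite good RNA. These can make up most of a library, including much of its malignant compartment. I would redo the analysis as follows.

1. Check each block's RNA integrity, preferably requiring a RIN of at least 7, and reserve the adjacent sections.
2. Return to the raw counts, correct ambient RNA and remove doublets. Adjust the floors of 500 UMIs and 300 genes to each library's distributions.
3. Calculate 100 × mitochondrial UMIs / total UMIs, and exclude only nuclei above about 50%. This is the change that matters most. Tabulate what 5%, 10% and 20% would remove from each tumor.
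4. Normalize with SCTransform, regressing out mitochondrial percentage, and cluster. Look before integrating, since differences between patients may be real.
5. Give any persistent high-mitochondrial cluster its own label and subcluster it. Examine lineage markers, proliferation markers and inferred copy number, starting with the two tumors that seem short of malignant cells.
6. Establish where the death happened. Good RNA integrity and adequate counts argue against degradation. Cleaved caspase-3 staining, or a sharply bounded high-mitochondrial area in spatial transcriptomics, is more persuasive because neither requires isolating nuclei.
7. Retain supported populations, drop low-complexity clusters with no identifiable lineage, and draw the figure with and without the high-mitochondrial nuclei.

The 50% ceiling rests on little evidence and has not been optimized, so her own sections should settle the interpretation. If the signal follows poor preparation instead of tissue death, strict filtering remains reasonable.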